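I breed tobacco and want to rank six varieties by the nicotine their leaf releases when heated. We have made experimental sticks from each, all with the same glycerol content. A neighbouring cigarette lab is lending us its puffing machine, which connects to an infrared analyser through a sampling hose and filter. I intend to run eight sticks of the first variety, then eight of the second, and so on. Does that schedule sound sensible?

That schedule could rank your varieties by running order. Heated-leaf deposits can capture more nicotine as they accumulate, even in equipment that handles cigarettes well. Give each variety several separate runs of three or four sticks, always beginning with a clean hose and an unused filter. Count the first stick, with no conditioning period, and accept subsequent ones only while nicotine holds its yield and stays in step with acetaldehyde. Little is known about how quickly different rigs drift, so set your run length by following ten or more sticks of one variety beforehand.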